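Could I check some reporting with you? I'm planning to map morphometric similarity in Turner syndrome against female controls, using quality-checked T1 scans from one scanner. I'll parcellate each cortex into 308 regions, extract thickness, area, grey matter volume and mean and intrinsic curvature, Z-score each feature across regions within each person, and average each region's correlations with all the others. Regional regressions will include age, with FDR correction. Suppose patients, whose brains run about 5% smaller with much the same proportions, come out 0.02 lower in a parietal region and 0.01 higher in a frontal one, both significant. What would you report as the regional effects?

I start by picturing what happens to one patient's cortex on its way to becoming a number. Its anatomy is stable over the minutes of scanning, but she may fidget, and movement can distort estimated thickness and curvature. To produce these findings, movement would have to differ between groups and alter particular regions enough to survive standardisation, while still passing quality control. With checked scans from one scanner, I have no particular reason to think that is the main explanation.

Her brain also arrives about 5% smaller, and I wonder whether that could masquerade as a regional change. If that figure refers to volume, uniform shrinkage reduces areas by roughly 3% and lengths by roughly 2%, while curvatures rise. Each feature is multiplied by its own constant across all 308 regions. Its within-person mean and standard deviation are multiplied by that same constant, so the Z-scores are unchanged, as are the correlations calculated from them.

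Only departures from proportional scaling can survive. Real brains do not scale perfectly uniformly, but with a modest size difference and much the same proportions, I expect that remainder to be small. It would have to be concentrated in these regions to account for the findings. I could add intracranial volume as a sensitivity analysis, but I would not need it to rescue the main model.

I would report the effects as estimated: age-adjusted mean morphometric similarity is 0.02 lower in the parietal region and 0.01 higher in the frontal region in Turner syndrome, with confidence intervals and FDR-adjusted p-values. These are differences in average correlation, describing how closely each region's standardised profile resembles those of the other regions. They are not percentages of tissue change or direct measures of connectivity, and I would apply no correction for the 5% size difference.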